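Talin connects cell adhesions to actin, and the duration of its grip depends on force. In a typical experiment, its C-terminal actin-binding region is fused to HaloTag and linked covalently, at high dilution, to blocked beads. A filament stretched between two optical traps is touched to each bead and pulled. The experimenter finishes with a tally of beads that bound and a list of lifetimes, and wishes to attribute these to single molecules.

The tally is meaningful only if binding reflects securely anchored protein. Even well-blocked beads can bind once and then fall silent, probably because an adsorbed molecule leaves with the filament. If such beads were as numerous as real ones giving forty events apiece, they would double the apparent active fraction while contributing only about 2% of events. The lifetime histogram would give little warning.

The revealing control is a bead that lacks the coupling ligand but receives the entire fusion protein and otherwise identical treatment. Omitting the protein, or using the tag alone, removes the very material under suspicion.

Define activity as two or more separate loaded events, within a contact time long enough to expect six. Tighten the washing or the threshold until control beads almost never qualify. Single-event beads are reported and stay in the total, but supply no lifetimes. Dilute until roughly a tenth of beads qualify, and analyze those that consistently release in one step.

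This criterion presumes observable rebinding by undamaged protein and cannot distinguish a monomer from a dimer. Its basis is qualitative and limited to one protein, so each laboratory should run the control itself.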